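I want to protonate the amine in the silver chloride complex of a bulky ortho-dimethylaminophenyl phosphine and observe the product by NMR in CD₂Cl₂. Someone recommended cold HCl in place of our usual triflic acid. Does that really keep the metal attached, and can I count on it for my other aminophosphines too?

Yes, it works for at least one such complex: HCl protonates nitrogen and Ag–P survives, whereas even cold triflic acid protonates phosphorus and expels silver. Other ligands need checking. Chloride probably helps by binding silver, but HCl may just be gentler.

Add 1 equiv of HCl at −70 °C and never exceed −50 °C, above which slow decomposition is reported. Try one tube per ligand, and continue with those showing an N–H resonance plus a new, silver-split signal in the proton-decoupled ³¹P spectrum.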